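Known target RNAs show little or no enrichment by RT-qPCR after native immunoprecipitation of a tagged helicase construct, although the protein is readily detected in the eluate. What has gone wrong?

Most likely the helicase lets go of its RNA during lysis and washing. Many helicases release RNA as they hydrolyze ATP, so good protein recovery says little about retention. Work cold, add no ATP, bind for about an hour and wash quickly in 100 to 150 mM salt. Replacing magnesium with EDTA stops turnover, while a hydrolysis-deficient Walker B mutant often holds on longer. In RIG-I, though, that mutation traps the protein on abundant rRNA, apparently at the expense of real targets. Other helicases may differ, so if you use such a mutant, compare its rRNA and target recovery with wild type.

Next comes RNA degradation, which calls for fresh lysate, clean buffers and RNase inhibitor throughout. Background can also hide real binding, in which case preclear, use fewer magnetic beads and elute with tag peptide where possible. Less often, the tag impairs binding and needs moving to the other end.

To distinguish these, calculate percent input for a target and an abundant nontarget in tagged and untagged pulldowns, and check RNA integrity in the unbound fraction. Low recovery with intact RNA suggests dissociation, degraded RNA points to RNases, and high recovery everywhere means background. A foreign RNA spiked into the eluate will reveal extraction losses or RT inhibition, and glycogen helps when precipitating such small amounts.

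If native conditions still fail, crosslink cells with 254 nm UV at 150 to 400 mJ/cm². For duplex binders, try 0.1% formaldehyde for ten minutes, quench with glycine and reverse the crosslinks before extraction.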